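If a tagged molecule passes one test, what do you know about the next? Plant biologists locate interactions by giving two proteins complementary pieces of a fluorescent protein. Reverse the pieces and the leaf still shines, yet one kind of organelle may go dark, possibly because a piece hides a small protein's address signal.

Peptide engineers meet something similar. A peptide bearing the FLAG tag is closed into a ring by one enzyme but left open by another, possibly because FLAG is so highly charged. Substitute the more neutral HA tag, and the ring forms. In both fields, a tag spares one interaction and changes another.

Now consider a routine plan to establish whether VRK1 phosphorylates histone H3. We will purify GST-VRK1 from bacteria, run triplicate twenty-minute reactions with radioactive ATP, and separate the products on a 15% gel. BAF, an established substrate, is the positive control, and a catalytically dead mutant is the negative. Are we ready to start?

Notice that we are again trusting one successful interaction to certify another. BAF is our shining leaf, or our tolerant enzyme, and tells us nothing about what the tag does to H3 labelling. Those examples lost a signal, though, and here one is gained. You couldn't deduce that, and its cause is unknown. We would wrongly award VRK1 the whole H3 signal.

So we aren't ready. The GST preparation can label H3 time after time when the untagged kinase doesn't, and killing the active site abolishes genuine and artificial labelling together. Add a cleaved portion, freed of GST and protease, beside a mock-treated one, and include a His-tagged version. Give each both substrates, at equal molarity and in the linear range, and credit VRK1 only if the H3-to-BAF ratio is similar throughout.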